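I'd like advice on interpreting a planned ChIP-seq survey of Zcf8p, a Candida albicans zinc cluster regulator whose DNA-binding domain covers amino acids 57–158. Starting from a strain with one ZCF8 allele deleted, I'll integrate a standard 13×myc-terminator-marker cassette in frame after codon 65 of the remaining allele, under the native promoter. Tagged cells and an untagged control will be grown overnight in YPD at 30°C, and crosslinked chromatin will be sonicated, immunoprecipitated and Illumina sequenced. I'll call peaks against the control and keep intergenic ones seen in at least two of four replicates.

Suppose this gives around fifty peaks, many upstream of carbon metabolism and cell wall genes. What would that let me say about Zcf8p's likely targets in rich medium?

I first want to work out which protein gets immunoprecipitated. A standard myc-terminator cassette ends the reading frame, so inserting it after codon 65 gives residues 1–65 followed by myc. That retains only nine residues of the DNA-binding domain, too few to form a zinc cluster. With the other allele deleted, the strain is effectively a zcf8 null. The fragment could conceivably be recruited by a partner, but I have no reason to expect that to reproduce normal binding.

Would the untagged control cancel the background? It lacks the myc-bearing fragment and presumably retains functional Zcf8p, so it differs in both nonspecific pull-down and physiology. Highly transcribed, open regions readily give false ChIP enrichment, and carbon metabolism and cell wall genes are plausible examples. That bias would recur across replicates and survive the intergenic filter.

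I would therefore read the fifty peaks as probable artefacts that say essentially nothing about Zcf8p's targets. I'd move the tag to just before the native stop codon, or to the N-terminus of the intact protein, confirm full-length expression and function, and then run the survey. The truncated strain could serve as a useful control for binding that doesn't require the domain.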